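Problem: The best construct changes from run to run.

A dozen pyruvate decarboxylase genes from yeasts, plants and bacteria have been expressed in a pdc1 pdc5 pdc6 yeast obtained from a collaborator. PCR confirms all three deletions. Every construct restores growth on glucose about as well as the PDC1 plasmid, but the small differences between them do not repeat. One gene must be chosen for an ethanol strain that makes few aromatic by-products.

Growth reflects an enzyme's activity only while that enzyme limits growth. If a defect elsewhere in the host sets a lower limit, weak and strong enzymes grow alike, PDC1 included, and noise picks the winner. Test the host before adding replicates.

1. Ask how the strain was made. Repeated Cre-loxP recycling can cause rearrangements that PCR of the deletions may miss. If it has that history and editing is routine, begin rebuilding immediately.

2. Run the decisive comparison. Grow the wild-type parent, the empty-vector host and the PDC1 rescue in the same assay medium. Fit µ from ln(OD) against time in exponential phase, and calculate recovery as µ(PDC1 rescue)/µ(parent).

3. Read recovery together with the spread of rates. Around one third, with unrelated enzymes tied, suggests a host limit. Around two thirds can be workable if strong and weak enzymes separate, and such a host can stay. These guides rest on limited evidence and vary with plasmid burden and expression, so include a known weak enzyme if you have one.

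4. Rebuild a suspect host with Cas9 in a healthy parent, preferably the production background. Delete PDC5 and PDC6, and also ARO10 because aromatic by-products matter here. Remove PDC1 last, maintain the cells on ethanol and glycerol, and cure the guide plasmids. Leave the thiamine regulator THI3 intact. If the old strain lacks it, adding it back may help only slightly.

5. Repeat the three controls, then retest all twelve genes, including earlier losers. If rates still cluster, measure activity in extracts to learn whether the enzymes are alike or growth is insensitive to them.

6. Measure ethanol and aromatic fusel alcohols before choosing, since a slower strain may give more or cleaner product. Confirm the choice at the final copy number, where the order may differ.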